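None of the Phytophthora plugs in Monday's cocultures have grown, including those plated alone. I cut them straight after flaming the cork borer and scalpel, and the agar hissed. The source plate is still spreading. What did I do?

You almost certainly cooked the plugs. The hiss means the metal was hot enough to boil water in the agar, and Phytophthora dies at far lower temperatures. A small plug heats through quickly, while the rest of the source colony carries on unharmed. Since the plugs plated alone failed too, Monday's run says nothing about your antagonists and needs repeating.

1. Use the same source plate if it is clean, cutting just behind the growing margin and away from Monday's holes. Start two fresh subcultures as well, before it reaches the rim.
2. Dip the tools in ethanol, burn it off and let them cool for 30 to 60 seconds. The borer holds heat longer than the blade, so allow it extra time.
3. Touch each tool to a spare sterile agar plate before cutting. If it hisses or melts the surface, wait longer.
4. Punch all the plugs you need with the cooled borer, then transfer them promptly, mycelium side down, so they don't dry out.
5. Set up on fresh plates, because the antagonists on Monday's now have a head start. Include Phytophthora-only controls and incubate as usual, typically at 20 to 25 °C, or about 18 °C for P. infestans.

To confirm the cause in the same run, move a few pieces with a sterile toothpick onto both Monday's batch of medium and the medium the source is growing on. You should see new hyphae under a dissecting microscope within one to three days, or a little longer for slow species. Growth on both points to heat. In the unlikely event that only Monday's medium fails, pour fresh V8 or carrot agar (rye for P. infestans), remembering the calcium carbonate in V8. If neither grows, check the incubator with a separate thermometer.

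For big runs, autoclaved polypropylene straws or the wide ends of sterile pipette tips cut uniform plugs with no flaming or waiting.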